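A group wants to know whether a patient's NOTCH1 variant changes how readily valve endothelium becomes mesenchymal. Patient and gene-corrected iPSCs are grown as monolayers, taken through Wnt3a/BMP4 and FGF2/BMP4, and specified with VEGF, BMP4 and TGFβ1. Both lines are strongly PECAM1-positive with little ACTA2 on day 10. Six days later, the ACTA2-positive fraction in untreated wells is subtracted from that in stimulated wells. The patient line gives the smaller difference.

Calling the variant protective could reverse the truth. Ignoring growth and death, let b be the initial ACTA2-positive fraction, d the fraction of remaining cells that convert spontaneously, and p the fraction of the rest converted by stimulation. Then:

Untreated: U = b + (1 − b)d

Stimulated: S = U + (1 − U)p

Difference: S − U = (1 − b)(1 − d)p

A small difference can therefore mean a large d, and day-10 staining measures only b. With this cocktail, d can be large by day 16, probably because BMP4 and TGFβ1 encourage the transition.

The remedy is to make d small. Rederive both lines in E6 with 100 ng/mL VEGF as the sole growth factor from day 4, continuing it in untreated wells through day 16. From day 10, stimulate with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead of VEGF.

Laboratories disagree on whether and when drift occurs, so verify that each line's untreated cells keep PECAM1 and nuclear NFATC1 through the endpoint before comparing genotypes.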